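Sorting ocean RNA by species lets biologists predict whether each kind of plankton is photosynthesising or eating. The verdict can change with the reference database, probably because transcripts lacking a close match go uncounted. No amount of resampling recovers them.

Cancer researchers relating a scarce transcript to survival face something similar. Two accepted ways of quantifying it in identical patients can support different conclusions, possibly through differences in annotation and read assignment. In each field, an upstream decision moves the answer without widening the reported interval.

Exercise

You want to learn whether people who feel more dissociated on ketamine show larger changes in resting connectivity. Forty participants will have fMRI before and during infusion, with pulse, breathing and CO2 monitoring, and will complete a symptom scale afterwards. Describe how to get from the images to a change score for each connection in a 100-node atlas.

Solution

Denoising sits upstream of these scores, as the database and quantification do above, and the symptom correlation will treat its output as given. Ketamine probably adds artefacts that push scores upward, so dissociation could be attributed to strengthening that another analysis wouldn't find.

The predominant change can actually switch sign, being mostly positive after physiological or tissue regression and mostly negative after independent component analysis (ICA) denoising. Monitoring alone is therefore insufficient. Regress out ICA noise, 24 motion terms and the recordings jointly, and calculate atanh(r_drug) − atanh(r_baseline). Whether symptom correlations also reverse is unknown, so recompute them with and without ICA. Finally, add phase-randomised ICA and physiological regressors to a tissue model. If these meaningless series reproduce the ICA scores, suspect nonspecific signal loss.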